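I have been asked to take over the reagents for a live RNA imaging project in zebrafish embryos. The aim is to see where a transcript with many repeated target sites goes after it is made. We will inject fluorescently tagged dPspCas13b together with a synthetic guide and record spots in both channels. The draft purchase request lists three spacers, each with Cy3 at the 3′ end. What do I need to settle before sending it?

The 3′ end is where this guide keeps its direct repeat, so the request puts the dye on the wrong part. In these embryos, Cy3 on the repeat abolishes dPspCas13b labeling, perhaps by reshaping the guide so that the protein cannot recognize it. If I sent this as written, I could end up discarding three good spacers.

I need Cy3 on the 5′ spacer end, with the repeat left native. Synthetic guides carrying Cy3, 2′-O-methyl 3′-phosphorothioate or both at that end beat unmodified transcribed guides in signal-to-noise, so there is no need to give up the dye.

I will keep all three spacers, since some work better than others. Each one-cell embryo will get about 1 nL containing 5.6 µM protein and 8.4 µM guide. I will rank the spacers in the protein's channel and check the winner by single-molecule FISH. I should expect nonspecific cytoplasmic Cy3 spots and avoid counting them as transcripts.

I am rewriting the request with 5′ Cy3 on all three guides and sending it today.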